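A standard strain is never just an empty container. It has defects and activities of its own, and an experimenter who overlooks them will assign their effects to the variable being tested.

In fruit flies, the inbred stock from which a mutant was made can itself hatch badly, apparently because embryos stall very early. Mutant and parent then give similar totals for different reasons, concealing a real defect.

In mice, a colony sold for slow retinal degeneration can carry an additional recessive mutation. Pups inheriting two copies deteriorate quickly, so the advertised mutation seems harsher than it is. In each case, the measurement includes something that came with the stock.

Exercise

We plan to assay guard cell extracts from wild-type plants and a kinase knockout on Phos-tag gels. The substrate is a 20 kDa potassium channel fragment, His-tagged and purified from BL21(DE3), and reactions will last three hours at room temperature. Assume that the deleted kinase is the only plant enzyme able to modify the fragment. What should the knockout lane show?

Solution

It is tempting to predict a single fast band. But the bacterium is a stock too, and any phosphate it contributes enters both reactions. As with the mice, the wild-type effect would be exaggerated. As with the flies, control and mutant would look more alike, and we might invent a backup kinase to explain the knockout's slow band.

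That lane may well be shifted, because even a fragment without a kinase domain can be purified from E. coli already phosphorylated, probably by the host. Evidence is sparse, so the amount must be measured. Run the substrate with and without phosphatase. If a slow Phos-tag band responds, treat the batch with untagged alkaline phosphatase until the band stops shrinking, then repurify on Ni-NTA. Give both extracts this batch and subtract their time-zero shifted fractions. The knockout should show no gain, even if a slow band remains.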